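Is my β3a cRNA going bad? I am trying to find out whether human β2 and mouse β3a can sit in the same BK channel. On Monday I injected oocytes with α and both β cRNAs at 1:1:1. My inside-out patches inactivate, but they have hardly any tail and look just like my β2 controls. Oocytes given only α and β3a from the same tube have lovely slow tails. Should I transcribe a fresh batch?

Your control suggests that the tube is fine, and fresh cRNA is unlikely to help. Equimolar mixes of this pair look like β2, even though mouse β3a is potent alone and inactivates two to three times faster. β2 has an unexplained competitive edge of about fourfold or more.

Keep β2:α near 1:1 and add 4, 8, 12 and 24 times as much β3a as β2. Use one oocyte batch and one set of stocks made in parallel. Convert the injected amounts Q2 and Q3 into an effective β2 fraction, p = sQ2/(sQ2 + Q3), where s is that edge.

Recovered tails alone will not establish sharing. Digest patches to completion with timed pulses of 0.05 mg/ml trypsin in zero calcium, testing at +160 and then −160 mV in 10 µM calcium between pulses. Let f be steady current over its final value. Obtain τ2 and τ3 from single-β controls using f = [1 − exp(−t/τ)]^n, expecting n near four.

With a = exp(−t/τ2) and b = exp(−t/τ3), mixing predicts f = [1 − pa − (1 − p)b]^4, and segregation predicts f = p(1 − a)^4 + (1 − p)(1 − b)^4. Fit each across all mixes with one shared s, then compare the residuals for each mix.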